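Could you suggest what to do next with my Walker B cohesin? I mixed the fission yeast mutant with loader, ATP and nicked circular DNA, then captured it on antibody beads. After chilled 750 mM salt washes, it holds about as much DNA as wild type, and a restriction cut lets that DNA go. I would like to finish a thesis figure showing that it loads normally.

First test whether the DNA stays through an hour of warm salt. Hydrolysis-blocked cohesin can encircle DNA between Smc3 and the loader without completing loading. That intermediate survives chilled washes and releases cut DNA, so it could explain your whole mutant signal.

Incubate half of each washed sample at 32°C for 60 minutes in 500–750 mM NaCl without nucleotide, keeping the remainder on ice. The intermediate comes apart, while loaded rings largely persist. Plot warm-retained DNA over input, corrected for the split, beside no-nucleotide controls. Confirm the duration for your mutant with a time course.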